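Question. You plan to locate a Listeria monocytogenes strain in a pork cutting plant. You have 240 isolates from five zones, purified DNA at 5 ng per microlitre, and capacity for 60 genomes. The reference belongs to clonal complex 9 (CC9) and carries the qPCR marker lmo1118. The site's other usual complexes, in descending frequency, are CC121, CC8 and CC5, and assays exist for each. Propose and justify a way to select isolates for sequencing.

Model answer. Each assay infers a broad identity from one local feature. Success on a single example does not show that all relatives share that feature, and those that don't will be scored as absent. Short-read alignment fails comparably when a duplicated gene's introns are too divergent to match the reference, making the copy look intronless.

Here, selecting only lmo1118 positives could understate the strain's spread and falsely clear a zone.

This marker can be missing from near-identical members of the reference's own clone, so exclusion must rest on positive assignment elsewhere. Using 10 ng per reaction, run known positives and negatives and set cycle threshold cutoffs just above the true positives. Retain CC9 positives. Test negatives successively for CC121, CC8 and CC5, removing clear positives and treating intermediate signals as unassigned. Confirm the species of the remainder and reserve genomes for them, then spend the balance on CC9 positives across zones and dates. If 60 is too few, sample both groups and report the others as unresolved. Decide matches by genome-wide distance to the reference.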